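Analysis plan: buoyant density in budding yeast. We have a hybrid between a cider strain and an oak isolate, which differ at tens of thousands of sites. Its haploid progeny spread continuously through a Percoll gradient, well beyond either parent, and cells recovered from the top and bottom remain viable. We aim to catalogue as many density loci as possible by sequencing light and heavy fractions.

Fractionation will wait until the third meiosis. Progeny taken directly from the hybrid inherit long parental blocks, within which alleles that raise and lower density can cancel. A gradient acts on each block's net effect, so repeated spins recover little of what is hidden. Additional crossovers can expose those loci and narrow their intervals.

We will sporulate the hybrid, then complete two cycles of random bulk mating and sporulation in large, unselected populations. From over a million haploids of one mating type, we will recover the lightest and heaviest 5%. Two further enrichments are optional and will be cut first if time runs short.

For each variant, we will compute G = 2Σ O ln(O/E) from observed and expected allele-by-fraction counts, sign it by the frequency difference, and smooth over 40 kb. Maxima and minima will be called at a threshold calibrated on mock-fractionated controls.

The benefit of intercrossing varies between laboratories and is an extrapolation for gradients. We will check it by processing saved first-meiosis progeny alongside and counting the peaks that replicate.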